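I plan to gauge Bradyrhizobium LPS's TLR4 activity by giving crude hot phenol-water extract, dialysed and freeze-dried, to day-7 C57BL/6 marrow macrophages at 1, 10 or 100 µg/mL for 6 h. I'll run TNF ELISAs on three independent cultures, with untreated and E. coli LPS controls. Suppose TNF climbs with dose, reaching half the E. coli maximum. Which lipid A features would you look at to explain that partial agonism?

Let's draw the path from tube to TNF. Hot phenol-water extraction brings along lipoproteins, dialysis retains them, and our macrophages respond strongly to them through TLR2. How much would we need? At 10 to 100 µg/mL, even 0.1% contamination supplies 10 to 100 ng/mL, roughly enough for substantial TNF release. Neither control distinguishes that from TLR4 signalling.

Now we add the lipid A. In Bradyrhizobium it has a diaminoglucose backbone, sugar substituents in place of the usual phosphates, and very-long-chain fatty acids, sometimes carrying a hopanoid. We would expect very weak activation of TLR4/MD-2, so contaminants could easily dominate. A curve still climbing at half the E. coli maximum also doesn't establish partial agonism, which requires a lower plateau.

So we shouldn't explain this result through lipid A yet, because the TNF most likely comes mainly from TLR2 ligands. We would repurify by deoxycholate-phenol re-extraction, tracking LPS recovery in both phases, then compare crude and purified material on wild-type, TLR2-knockout and TLR4-knockout macrophages, with Pam3CSK4 and ultrapure E. coli LPS as controls. We expect the crude response to largely survive TLR4 loss and to fall sharply with TLR2 loss or repurification. Only a remaining TLR4-dependent response would justify examining acylation and the missing phosphates.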